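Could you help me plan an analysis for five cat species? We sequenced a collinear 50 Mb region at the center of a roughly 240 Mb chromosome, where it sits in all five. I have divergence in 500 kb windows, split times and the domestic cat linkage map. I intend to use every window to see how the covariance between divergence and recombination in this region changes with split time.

A rushed analysis can get the interior's sign wrong when it includes fast-diverging, highly recombining chromosome ends. Your region lies about 95 Mb from either end, however, so that problem does not arise, and trimming would only waste data. Go ahead with all your windows. Calculate the covariance for each pair, regress it on split time, and bootstrap shared blocks for an interval. A negative slope suggests slower substitution at higher recombination, and a positive one suggests faster. Published patterns are mixed, so check that your interval excludes zero.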